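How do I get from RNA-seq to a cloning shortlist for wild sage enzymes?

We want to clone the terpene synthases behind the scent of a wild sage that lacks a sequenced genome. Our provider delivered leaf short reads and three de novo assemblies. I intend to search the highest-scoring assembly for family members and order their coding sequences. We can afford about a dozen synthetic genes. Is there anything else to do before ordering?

Best answer: Your shortlist depends on which score defines "highest." RSEM-EVAL tends to crown complete assemblies even when they are full of repeated or wrongly joined sequence, and its size penalty is no dependable safeguard. You could pay for duplicates and chimeras. TransRate leans toward correctness and low duplication, but its winner may offer only pieces of your enzymes.

Calculate both from the same reads, with a common 200-base minimum. They can order assemblies almost oppositely. Other people's results vary, so see whether yours conflict.

Next, measure the trade-off directly. Compare complete BUSCOs and known proteins spanned almost entirely by individual contigs, then compare duplicated BUSCOs and TransRate's proportion of uncovered bases. BUSCO completeness alone will not expose bloat.

You need whole coding sequences, so eliminate clearly fragmented or incomplete assemblies. Because false transcripts cost you money, give TransRate extra weight among the rest. If those are all redundant, cluster and rescore, accepting a worse RSEM-EVAL provided duplication falls and intact genes survive.

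Finally, inspect each shortlisted contig for matches to unrelated proteins. Even TransRate's favorite can contain false joins, so confirm doubtful candidates by RT-PCR and sequencing before ordering.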